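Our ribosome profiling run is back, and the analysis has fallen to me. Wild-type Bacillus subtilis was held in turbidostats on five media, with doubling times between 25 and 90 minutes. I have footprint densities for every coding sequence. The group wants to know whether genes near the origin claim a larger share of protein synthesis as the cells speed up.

Counting footprints does not free me from the weaknesses of a lone experiment. Our libraries have their own errors, and each medium provokes its own regulation. A slope through five points could easily have the wrong sign, and errors shared among genes could erase or invert the positional pattern.

So my first job is to find all the other wild-type, steady-state series covering at least a twofold range of growth rates. Proteomics can join them if I accept synthesis and abundance as proxies for each other.

With everything expressed as copy fractions on one reference genome, I will regress ln(fraction) on growth rate inside each series, which keeps laboratory offsets out of the slopes. Every gene present in most series then gets Σ(k/SE²)/Σ(1/SE²), where k is a slope and SE its standard error.

Finally, I will rebuild those values from about 100 random selections of conditions at each of several sizes. If the correlation with position is still gaining strength at full size, I will tell the group that we probably underestimate it.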